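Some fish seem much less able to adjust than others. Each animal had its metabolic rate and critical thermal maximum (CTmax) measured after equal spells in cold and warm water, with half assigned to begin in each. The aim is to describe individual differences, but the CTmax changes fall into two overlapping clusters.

Check whether the clusters match starting temperature. Previous warmth and heat testing can keep CTmax about a degree higher, and metabolism lower, through a month of cold. The reverse apparently does not happen, so counterbalancing merely halves the bias.

Estimate order differences separately at each temperature, with confidence intervals. If only cold values differ, take means from the first period and compare individuals within orders. Next time, begin cold, or allow six to eight weeks after cooling. These untested precautions rest on one species, so verify a plateau in spare fish.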